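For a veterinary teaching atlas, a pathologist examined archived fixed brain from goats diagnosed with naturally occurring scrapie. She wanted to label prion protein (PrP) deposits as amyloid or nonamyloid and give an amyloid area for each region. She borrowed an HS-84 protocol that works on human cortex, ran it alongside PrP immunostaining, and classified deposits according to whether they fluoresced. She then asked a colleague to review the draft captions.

The captions assume that HS-84 reveals every amyloid core, and that assumption is unsafe. In human cerebellum with the F198S form of Gerstmann–Sträussler–Scheinker disease, both HS-84 and pFTAA can fail to label PrP cores that take up thioflavin S. They light a surrounding border instead, probably amyloid-β (Aβ). Yet the same dyes label cortical plaques in the A117V form. A dark deposit can therefore be amyloid, and a bright one need not be PrP, even in tissue free of tau.

Those observations are few and qualitative, and a difference in filament fold is only a proposed explanation. They do not predict what happens in goats, so she needs a pilot of her own.

1. For each region, she should stain adjoining sections with thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody, choosing antibodies that recognise the goat proteins. Terminal PrP antibodies may miss cores. The dye sections should receive no formic acid, which can disrupt amyloid.
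2. She should put known HS-84-positive tissue in the same batch to distinguish unlabelled cores from a technical failure.
3. Most importantly, she should identify cores from thioflavin S and PrP without consulting HS-84. Starting from its bright objects would conceal everything it misses.
4. She should record HS-84 labelling of centres and borders separately, check Aβ in every animal, and double label any fluorescent borders.
5. If HS-84 reproduces the confirmed cores, she can keep it. Otherwise she should use thioflavin S, checking its outlines against both immunostains and removing any Aβ borders.
6. She should express amyloid load as 100 × confirmed core area / sampled tissue area, with total PrP-positive area given separately because it includes diffuse deposits.

Until then, the captions should say "not labelled by HS-84" wherever they now say "nonamyloid".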